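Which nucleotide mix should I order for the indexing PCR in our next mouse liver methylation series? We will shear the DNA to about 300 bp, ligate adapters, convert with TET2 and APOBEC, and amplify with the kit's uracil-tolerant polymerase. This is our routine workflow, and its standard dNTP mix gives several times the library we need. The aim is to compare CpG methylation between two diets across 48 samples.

Order the standard mix again.

There is a situation in which the nucleotides deserve a second look after this chemistry. When molecules of about 10 kb are marked by TET2/APOBEC conversion for assembly or phasing, they amplify poorly or not at all with ordinary dNTPs, and efficiently when 5-methyl-dCTP is included. That comes from a passing observation at one human region, and the cause is unknown. Someone who needs such long products should include the methylated nucleotide after conversion and check it against a matched ordinary reaction.

Your inserts are about 300 bp, and your routine PCR already supplies more library than you can use. You have no shortage to fix and no long molecule to recover. A benefit on short templates hasn't been established, and the additive's effect on fidelity is also open, so you would be changing a working assay for no needed gain.

Keep your usual conversion controls and library checks, spread both diets across the preparation batches, and run all 48 samples with the kit's polymerase and standard dNTPs.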